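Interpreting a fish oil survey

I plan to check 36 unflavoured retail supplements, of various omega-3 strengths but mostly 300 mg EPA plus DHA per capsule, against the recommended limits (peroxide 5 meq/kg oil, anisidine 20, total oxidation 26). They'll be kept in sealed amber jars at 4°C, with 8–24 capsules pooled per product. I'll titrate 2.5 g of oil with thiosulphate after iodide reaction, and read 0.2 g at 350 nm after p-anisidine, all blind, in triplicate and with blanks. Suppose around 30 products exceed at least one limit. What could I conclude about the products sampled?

EPA and DHA have many double bonds and react readily with oxygen, first forming hydroperoxides, which then break down into aldehydes and other products. The iodide and thiosulphate titration measures the hydroperoxides, while p-anisidine responds to the aldehydes. Total oxidation combines them as twice the peroxide value plus the anisidine value. Flavourings can inflate the anisidine reading, but your products are unflavoured, and cold, dark, sealed storage limits further oxidation after purchase.

Both measurements are expressed per mass of oil, so one might wonder whether concentrates fail simply because each gram holds more oxidisable omega-3. They may indeed oxidise more readily, but the recommended limits are themselves defined per mass of oil and apply to concentrates too. A concentrate above the limit has really exceeded it. Nor could concentrates account for your total. Most of the products provide 300 mg per capsule, which is ordinary strength for a typical 1 g capsule. Even if 17 of the 36 were concentrates and every one failed, 13 of the remaining 19 would still have to fail to reach 30.

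You could therefore conclude that about 83% of the products sampled, roughly five in six, exceeded at least one recommended oxidation limit when tested, so excess oxidation was widespread in this sample. Pooling capsules gives a representative average for each purchased product, and blind triplicates with blanks make the classification dependable, except for values sitting very close to a limit.

Report the number exceeding each limit and the number exceeding all three, with each product's mean and spread. High peroxide values indicate accumulated primary oxidation products, while high anisidine values indicate that breakdown has progressed further. The finding is that most of these supplements, in the batches you bought, did not meet the recommended standard for oil freshness.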